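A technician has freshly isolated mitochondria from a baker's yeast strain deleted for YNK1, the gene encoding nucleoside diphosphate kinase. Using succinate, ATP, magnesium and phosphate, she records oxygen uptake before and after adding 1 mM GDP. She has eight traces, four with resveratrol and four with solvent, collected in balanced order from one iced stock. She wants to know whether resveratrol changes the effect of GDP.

Question 1. When does a first GDP trace need separate reporting?

Answer. It does when kinase-generated ADP drives respiration. Stimulation can then drop sharply after the first trace, which balanced ordering cannot cancel.

Question 2. Does that apply here?

Answer. No, because this strain lacks the kinase. GDP may instead lower respiration by roughly 10–15%.

Question 3. How should she analyze her traces?

Answer. She should keep all eight, subtract each baseline from its rate after GDP, and compare the group means as usual, confirming any effect in independent preparations.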